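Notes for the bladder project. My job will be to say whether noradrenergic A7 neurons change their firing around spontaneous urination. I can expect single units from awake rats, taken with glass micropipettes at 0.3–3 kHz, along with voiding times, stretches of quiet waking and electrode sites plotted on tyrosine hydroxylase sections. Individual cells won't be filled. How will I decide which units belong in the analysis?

Each waveform is the voltage outside a cell as it fires: a main peak, a return through baseline, then a trough. In ordinary rat A7 spikes, trough time scales with the length of the first phase. Putative noradrenergic spikes there run later than that proportion, yet overlap ordinary ones in overall width. A width threshold would give me a mixture, and demanding the notch familiar from the locus coeruleus would lose most candidates. I need the proportion.

I'll filter identically, average by unit and point each peak upward. Using one definition of onset, I'll measure D2 to the post-peak baseline crossing and D3 to the trough. Ordinary units should have D3/D2 around 1.5. Otherwise I'll revisit the landmarks and filter.

Then I'll tag likely cells without looking at shape, taking those that tick along near 1 Hz in waking and sit among neurons containing tyrosine hydroxylase, which noradrenaline synthesis requires. I'll highlight them on histograms of D3 and D3/D2, and use the ratio if it separates them better. Starting from about 1.7, I'll try a cut in the gap while the voiding times stay closed.

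Other neurons sometimes exceed that value, so a unit must also lie among stained cells to count as putative noradrenergic. Slow, even firing strengthens the call.

My supervisor will ask, "How much can we trust this, and what if it doesn't sort them?"

The late trough holds in compact and loose rat A7, awake or asleep, whenever the cells fire. The number 1.7 hasn't been independently confirmed, and passing it never proves identity. If D3 separates equally well, I'll keep D3. If neither shows a gap, I'll use location and firing. Wherever we need certainty, I'll request new recordings with tracer fills and tyrosine hydroxylase staining, and go with the stain.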